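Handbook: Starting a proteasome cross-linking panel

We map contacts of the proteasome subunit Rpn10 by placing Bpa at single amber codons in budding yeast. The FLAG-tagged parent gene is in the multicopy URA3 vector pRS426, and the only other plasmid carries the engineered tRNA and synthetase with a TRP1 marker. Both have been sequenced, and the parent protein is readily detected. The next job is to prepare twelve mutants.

1. Check the markers, because LEU2 fragments can include a leucine tRNA gene, reported to impair Bpa incorporation on pESC-LEU. Our plasmids use URA3 and TRP1 and lack that fragment, so use them unchanged.
2. Introduce one amber codon per construct, so that each cross-link identifies one position.
3. Blot a few mutants grown with and without 0.5 mM Bpa, because background readthrough also yields full-length protein.
4. Confirm that a known contact shifts only with Bpa and 365 nm light, because negative sites are otherwise uninterpretable. Then finish the panel.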